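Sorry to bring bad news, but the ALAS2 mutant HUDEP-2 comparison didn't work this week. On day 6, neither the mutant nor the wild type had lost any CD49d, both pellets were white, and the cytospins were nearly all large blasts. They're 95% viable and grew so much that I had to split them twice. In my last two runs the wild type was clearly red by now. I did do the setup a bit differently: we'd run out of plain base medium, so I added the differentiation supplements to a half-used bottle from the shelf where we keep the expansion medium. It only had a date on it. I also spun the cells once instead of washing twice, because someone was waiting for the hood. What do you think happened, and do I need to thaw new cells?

That bottle was almost certainly expansion medium, whose doxycycline, dexamethasone and SCF would keep both lines growing as blasts. Carryover from the single spin may have contributed. You shouldn't need to thaw, as the cells are healthy, and this run says nothing about the mutation.

- Set that bottle aside and make differentiation medium from fresh, labeled base.
- Restart both lines from your maintenance cultures, washing twice and following your usual doxycycline schedule. If you have only this week's cells, return them to expansion medium for a few days first.
- Check the wild type around day 4 for smaller cells and a pink pellet.

Thaw an earlier passage only if the wild type fails again in the right medium. Noting those changes made this much easier to diagnose.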